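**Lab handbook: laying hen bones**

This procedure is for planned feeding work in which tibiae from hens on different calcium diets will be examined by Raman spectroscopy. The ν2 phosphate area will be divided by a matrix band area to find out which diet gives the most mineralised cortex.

1. Look near 393 cm⁻¹. At 633 nm, bovine cortex and human maxilla and femur have a matrix shoulder there that inflates whole-band areas, and hens may too.
2. Avoid baseline anchors at 380–410 cm⁻¹, since they can cost you phosphate signal.
3. Fit averaged spectra over 375–500 cm⁻¹ with four phosphate Gaussians, adding one near 392 cm⁻¹ to catch the shoulder. This is advised practice, without comparative validation, and organic signal beneath the band may remain.
4. Report the four phosphate areas' sum for every bird, because the fifth represents matrix.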